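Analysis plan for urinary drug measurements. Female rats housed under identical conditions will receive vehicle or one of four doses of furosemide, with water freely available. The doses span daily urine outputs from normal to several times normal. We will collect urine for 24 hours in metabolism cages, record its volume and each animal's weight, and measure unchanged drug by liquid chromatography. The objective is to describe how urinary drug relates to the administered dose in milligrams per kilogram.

**Choice of endpoint.** The primary endpoint will be amount excreted. Concentration would be the starting choice if these uniformly housed rats all produced similar daily volumes. Under those conditions, multiplying by volume can weaken a dose relationship, even for polar analytes, probably because it adds collection error while removing little dilution.

Here the treatment itself raises urine output severalfold. A high-dose rat could excrete much more drug than a low-dose rat and still show a similar concentration. Volume is part of the dose signal, so the conventional conversion is appropriate.

**Calculation.** For each rat, we will multiply concentration in micrograms per millilitre by volume in millilitres, then divide by body weight in kilograms. Collection vessels will be sized for the largest expected output, and spills will be recorded.

**Analysis.** We will regress micrograms excreted per kilogram on dose among treated animals, using vehicle samples to check for assay interference. We will also report rank correlation, separation of adjacent groups and any flattening at the top doses. Urine volume will be tabulated by group.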